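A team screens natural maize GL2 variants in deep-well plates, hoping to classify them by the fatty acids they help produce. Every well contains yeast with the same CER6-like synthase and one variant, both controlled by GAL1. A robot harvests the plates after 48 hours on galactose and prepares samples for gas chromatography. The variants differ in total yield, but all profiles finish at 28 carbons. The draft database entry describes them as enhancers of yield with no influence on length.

**Does agreement across the wells justify that description?**

No. All wells share one expression regime, so they can share its blind spot. With galactose induction, maize pairs able to add another two carbons may merely make more of the existing products. Screening additional variants the same way would not resolve this.

**How should the screen be rerun?**

Express both genes from GPD on high-copy plasmids in a wild-type diploid, using selective glucose medium for 72 hours at 30°C. Adopt the promoter, sugar and timing together, because it is unclear which is responsible. Include empty vectors and each gene alone. Use standards to check that trace 30:0 is measurable from one well, and compare a few flask cultures, since plates may behave differently. Record yield and length independently.

**What would justify changing a variant's entry?**

A reproducible longer product, absent from all controls and confirmed in a second diploid, supports "extends chains in yeast." Negative entries should remain provisional and specify their conditions. Function in maize requires mutant or complementation evidence.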